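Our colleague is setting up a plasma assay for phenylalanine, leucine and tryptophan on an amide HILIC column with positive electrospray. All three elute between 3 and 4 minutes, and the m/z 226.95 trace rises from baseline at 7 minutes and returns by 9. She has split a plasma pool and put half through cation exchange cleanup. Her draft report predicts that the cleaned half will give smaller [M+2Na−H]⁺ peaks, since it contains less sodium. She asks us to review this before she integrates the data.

Her prediction is reasonable, and she should go ahead.

Such a prediction can fail for polar amino acids that elute just after sodium, in the tail of its broad band. Sodium probably suppresses their ionization so strongly that removing most of it gains more signal than the lower adduct fraction takes away. Their adduct peaks can then grow.

Here the sodium formate cluster at m/z 226.95 places the band three minutes after her last analyte. Her compounds have left the source before it arrives, so they have no suppression from that band to recover from. Early, less polar amino acids are the ones for which a decrease is expected.

The routine comparison is enough:

1. Confirm that both halves began as 100 µL of plasma precipitated with 300 µL of cold acetonitrile.
2. Confirm that the cleaned supernatant passed through a conditioned 30 mg mixed-mode strong cation exchanger and that the flow-through was kept.
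3. Check the elution, which should use 500 µL of methanol and then 500 µL of 1:1 methanol and water, each with 0.0125% ammonium hydroxide. Concentrated ammonium buffer would bring the sodium off again.
4. Make sure the three fractions were pooled, and that both preparations were dried and redissolved in 100 µL of 90% acetonitrile.
5. Integrate the protonated ions and adducts separately, and divide each cleaned area by its precipitated-only counterpart. An adduct ratio below one matches her prediction.
6. Inspect an extraction blank, because cartridge plasticizers can suppress early peaks.
7. Before quantifying, run eight spiked levels and require at least five within ±15% of nominal.

She should report whatever size of change she measures, remembering that any loss on the cartridge also lowers an area. Her prediction needs no correction for relief from the sodium band.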